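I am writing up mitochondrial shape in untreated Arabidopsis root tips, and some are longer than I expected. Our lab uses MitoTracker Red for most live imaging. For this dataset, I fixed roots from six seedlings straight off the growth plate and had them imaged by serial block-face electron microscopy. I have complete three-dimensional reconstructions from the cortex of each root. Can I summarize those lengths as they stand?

Yes, you can. Unexpected length raises concern when mitochondria have been exposed to MitoTracker Red, which can exaggerate elongation. Your roots went directly into fixative, so that explanation does not apply. Complete reconstructions also avoid the underestimation that comes from measuring single thin sections.

Measure each mitochondrion along its centerline using one consistent rule, and retain the long ones. Take a median for each root, then give the mean and confidence interval across the six roots. Describe the results as lengths in fixed root cortex, and include your preparation details.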